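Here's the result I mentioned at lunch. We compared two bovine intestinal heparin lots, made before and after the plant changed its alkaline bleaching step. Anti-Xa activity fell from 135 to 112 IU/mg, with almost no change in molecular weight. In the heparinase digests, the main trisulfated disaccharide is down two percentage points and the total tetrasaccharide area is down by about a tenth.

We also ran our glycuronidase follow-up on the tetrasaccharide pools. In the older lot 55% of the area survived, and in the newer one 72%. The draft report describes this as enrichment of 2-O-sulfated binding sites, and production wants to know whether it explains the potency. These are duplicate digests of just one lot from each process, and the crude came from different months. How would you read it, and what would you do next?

I'd suspect alkaline damage and remove "enrichment of 2-O-sulfated binding sites." Surviving glycuronidase establishes neither 2-O-sulfation nor antithrombin binding. These tetrasaccharides often resist without 2-O-sulfate, probably partly because the enzyme prefers neighboring 6-O-sulfation, which is low in bovine intestinal heparin.

Taking the old pool as 100, resistant material rose from 55 to 65, while susceptible material fell from 45 to 25. That loss could explain the potency, since the susceptible pool includes some classic binding-site fragments. The gain could be alkali-modified, lyase-resistant fragments. However, process and crude are confounded, so tell production it's plausible but unproven.

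Next, I would:

1. Quantify individual 3-O-sulfated tetrasaccharides in the existing digests by LC-MS. Assign terminal 2-O-sulfate with Δ4,5 2-O-sulfatase (an 80 Da loss with a retention change). Cross-check untagged peaks against standards, since that sulfate lowers the 232 nm maximum by about 2 nm.
2. Check both lots by NMR for epoxide and galacturonic acid, which mark alkaline damage.
3. Split one crude between both bleaching processes and compare anti-Xa, ideally repeating with three crudes. If the loss follows the process, reduce pH, temperature or time. Otherwise, investigate the crude.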